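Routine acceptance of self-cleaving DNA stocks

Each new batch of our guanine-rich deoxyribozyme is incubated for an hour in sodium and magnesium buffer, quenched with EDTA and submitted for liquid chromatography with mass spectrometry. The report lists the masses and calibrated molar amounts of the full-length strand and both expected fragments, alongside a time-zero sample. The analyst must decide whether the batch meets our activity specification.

Folding changes a strand's shape without shortening it. On urea gels, salt-folded guanine-rich DNA can therefore pass for product unless it is unfolded before loading. This assay identifies fragments by mass, so read the report normally.

1. Match both fragment masses to their predicted values, since these establish scission at the intended site.
2. Divide the amount of one fragment by that amount plus the remaining full-length strand, so each cleavage counts once.
3. Correct for time-zero cleavage to exclude prior damage, and accept the batch if it meets specification.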